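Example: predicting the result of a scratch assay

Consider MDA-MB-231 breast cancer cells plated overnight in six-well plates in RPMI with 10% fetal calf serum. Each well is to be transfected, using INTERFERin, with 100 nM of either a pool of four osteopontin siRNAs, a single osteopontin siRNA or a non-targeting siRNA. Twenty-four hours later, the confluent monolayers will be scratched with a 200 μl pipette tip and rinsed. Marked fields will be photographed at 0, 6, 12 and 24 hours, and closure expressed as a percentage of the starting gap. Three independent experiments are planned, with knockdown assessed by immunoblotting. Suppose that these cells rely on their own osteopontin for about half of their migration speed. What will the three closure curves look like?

All three curves will rise from zero, with the non-targeting control rising fastest and the two osteopontin curves running close together below it. With good knockdown, their slopes will be a little over half that of the control. As a rough illustration, if the control reaches 20%, 40% and 80% closure at 6, 12 and 24 hours, the silenced cells will reach about 12%, 24% and 45%.

Silencing removes only the half of migration that depends on osteopontin, and residual protein preserves a little of that. The assay runs from 24 to 48 hours after transfection, when knockdown is normally well developed. Whichever siRNA treatment leaves less protein on the immunoblot should give the lower curve.

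Could transfection stress stop closure in every well? Although 100 nM is a high dose, that would take severe toxicity, and these cells are healthy enough to form confluent monolayers. Any mild slowing is shared by the non-targeting control, which receives the same reagent and dose. The separation between the curves will therefore remain, widening until the control gap nears closure.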